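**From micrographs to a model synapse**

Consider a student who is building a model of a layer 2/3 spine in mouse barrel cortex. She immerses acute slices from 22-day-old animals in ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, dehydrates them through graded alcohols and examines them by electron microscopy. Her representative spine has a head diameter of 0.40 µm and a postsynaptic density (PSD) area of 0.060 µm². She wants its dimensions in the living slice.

Most people would first enlarge the whole spine by one tissue shrinkage factor. However, the watery head can lose nearly a fifth of its diameter while the PSD, perhaps protected by its protein scaffold, stays the same size. A factor that restores the head then exaggerates PSD area by about half.

Treat the two separately. Provisionally multiply head diameter by 1.22, head membrane area by 1.49 and head volume by 1.81. The student's head becomes 0.49 µm wide, while her PSD remains 0.060 µm². The head factor must not be used on the neck.

These factors rest on limited evidence, and not every laboratory sees the effect. To check them, she should high-pressure freeze and freeze-substitute matched tissue from the same animals as a fixed batch, then trace about 300 random profiles from each preparation. The multiplier of fixed head areas that minimizes χ² between the distributions is k, and √k replaces 1.22. She should confirm overlap across all sizes, compare PSD lengths independently, and run her model with both raw and corrected geometry.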